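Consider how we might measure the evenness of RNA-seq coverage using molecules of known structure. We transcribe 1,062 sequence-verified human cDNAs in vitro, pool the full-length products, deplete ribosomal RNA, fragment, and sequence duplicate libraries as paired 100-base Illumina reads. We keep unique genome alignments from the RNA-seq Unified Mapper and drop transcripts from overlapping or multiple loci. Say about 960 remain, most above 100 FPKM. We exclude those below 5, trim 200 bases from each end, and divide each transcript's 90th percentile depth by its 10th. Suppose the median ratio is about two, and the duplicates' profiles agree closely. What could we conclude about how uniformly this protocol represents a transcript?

We could conclude that the protocol represents a typical transcript unevenly and reproducibly, with well-covered positions receiving about twice the depth of poorly covered ones. Because the input molecules are full length and of known sequence, every interior position starts out equally abundant. Alternative splicing cannot explain the pattern, and trimming removes most of the expected fall in coverage near the ends.

Could counting noise or alignment produce that much variation? With an illustrative ten million read pairs, 100 FPKM corresponds to roughly 200-fold coverage. Sampling noise would then be about 7%, giving a percentile ratio of roughly 1.2, and it would not put peaks in the same places in both libraries. Mapping artefacts would recur in duplicates, but paired 100-base reads from verified sequences usually align unambiguously, and we have removed the overlapping and multilocus transcripts. A remaining repeat might carve a trough in an occasional transcript. To set our median, however, such troughs would have to occupy a tenth or more of the length of hundreds of transcripts, which is implausible after this filtering.

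We can therefore attribute the unevenness to library preparation and sequencing, taken together, where depletion, fragmentation, priming and amplification can each favour some sequences over others. In a biological sample processed this way, a twofold difference in depth along a transcript can arise with no difference in the abundance of those regions.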